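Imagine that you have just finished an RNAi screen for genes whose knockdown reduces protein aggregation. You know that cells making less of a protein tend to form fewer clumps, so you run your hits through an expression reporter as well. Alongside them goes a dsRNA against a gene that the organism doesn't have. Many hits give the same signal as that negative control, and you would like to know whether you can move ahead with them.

Well, who checked the control? Cells chop long dsRNA into short pieces, and just one piece matching a host transcript may pull your reporter down.

Call the control's fraction of normal signal c, and the drop you allow t. The true loss you accept is up to 1 − c(1 − t). Purely as arithmetic, take c as 0.75 and t as 0.10. You are now admitting hits that remove about a third of expression, and a perfect match to the control has removed a quarter. Extra replicates all share that error.

So here is the experiment to remember. Put your control, an unrelated control and untreated cells on one plate, induce them alike, measure brightness per cell, and repeat independently. Do all three agree closely? Carry on. Are both dsRNAs equally dim? Suspect the treatment itself and compare at matched doses. Is yours the only dim one? Replace it and retest your hits for expression and aggregation.

We have only a qualitative fly cell report behind this warning, so I cannot tell you how often it happens. That plate tells you whether it has happened to you.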